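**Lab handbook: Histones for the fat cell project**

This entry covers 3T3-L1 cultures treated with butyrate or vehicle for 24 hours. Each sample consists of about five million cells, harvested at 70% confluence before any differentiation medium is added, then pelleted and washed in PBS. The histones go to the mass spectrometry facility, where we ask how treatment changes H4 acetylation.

Isolating nuclei can waste much of the histone in mature adipocytes, which are almost entirely oil and are better homogenized straight into acid. These cultures, however, are undifferentiated. They have no large fat droplet and plenty of cytoplasm worth removing, so prepare nuclei as usual.

1. Suspend each pellet in 1 mL of cold 10 mM Tris (pH 8.0), 1 mM KCl, 1.5 mM MgCl₂ and 1 mM DTT. Include protease and deacetylase inhibitors, because enzymes remain active until acidification.
2. Rotate for 30 minutes at 4°C to swell and break the cells.
3. Spin cold at 10,000 × g for 10 minutes. Discard the supernatant to remove cytoplasmic protein.
4. Rotate the nuclei in 400 µL of 0.2 M sulfuric acid for 2 hours at 4°C. Histones dissolve, while most other proteins do not.
5. Spin at 16,000 × g for 10 minutes to clear debris.
6. Bring the supernatant to 25% trichloroacetic acid, chill for an hour and spin again to collect the histones.
7. Wash twice with cold acetone to remove acid, then air-dry.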